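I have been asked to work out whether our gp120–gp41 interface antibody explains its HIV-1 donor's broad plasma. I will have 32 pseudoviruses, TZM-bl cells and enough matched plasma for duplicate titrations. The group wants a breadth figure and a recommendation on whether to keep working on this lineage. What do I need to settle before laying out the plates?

My main decision is what counts as neutralized. If I require an IC50, any curve that tops out below half inhibition becomes a negative, and I could drop an antibody that recognizes most of the plasma's viruses.

So I'll plot the duplicates behind each missing IC50. If I see a dose response settling between 20% and 50%, clearly above background, I'll score all 32 viruses at absolute IC20, where infection is down by a fifth. Nobody knows why such plateaus occur, but I can score them without knowing. Maximum inhibition, IC50 and IC80 will go in adjacent columns.

That threshold is near the noise, so I need wells for an irrelevant antibody, and I won't trust calls where it also hits 20%. I need weak neutralizers too, to check that they don't suddenly look broad.

Then I'll line up my calls against plasma ID50s beyond 1:100 and run Spearman's correlation on IC20 and ID50. Good overlap and a strongly negative coefficient would make a shared specificity likely. In that case I'll recommend keeping the lineage while we map other sites.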